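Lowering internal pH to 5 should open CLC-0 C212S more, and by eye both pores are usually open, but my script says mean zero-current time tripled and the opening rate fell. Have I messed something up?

Probably only in how the script interprets zero-current time. Low internal pH opens the fast gate mainly by slowing closure, so your traces sound right. But it also promotes slow-gate closure, even in C212S, and your script is probably counting those events as fast closures. With both pores usually open, simultaneous fast closures become rare, and a few long closures can dominate the mean.

For example, 1,000 closures of 10 ms plus five of 500 ms average 12 ms. With only 100 brief closures and the same five long ones, the mean is 33 ms, although the fast opening rate hasn't changed.

The quickest check is to plot zero-current dwell times on a log time axis at each pH, then overlay the idealization on the longest events. In order of likelihood:

- If the brief peak stays put but a long tail gains weight, you are mixing closure types. Fit two exponentials and take the per-pore opening rate as 1/(2 × the fast time constant). Some slow closures are too brief to spot by eye, so have the script remove all zero-current events longer than about five fast time constants (50 ms for a 10 ms constant), including their time and transitions. Set this cutoff at each pH.
- If the supposed closures contain openings or sit at the one-pore level, the levels are misassigned. Automatic baseline detection can fail when zero is rarely visited, so set the levels by hand at each pH.
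- If the idealization is right and the whole peak shifts, opening may really be slower, or brief slow closures may dominate. Check that voltage, chloride and filtering match, then confirm that it reverses at control pH.

For an independent estimate, divide the number of transitions from one open pore to two by the total time with one pore open. This gives the per-pore opening rate without using zero-current events, and it should change little. If it exceeds your corrected rate, slow closures probably remain. Also check that the script never divides openings by total recording time, since that frequency falls when pores seldom close.

If you have too few double closures to fit, report that independent estimate, or record both conditions at a more negative voltage, where closures are commoner.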